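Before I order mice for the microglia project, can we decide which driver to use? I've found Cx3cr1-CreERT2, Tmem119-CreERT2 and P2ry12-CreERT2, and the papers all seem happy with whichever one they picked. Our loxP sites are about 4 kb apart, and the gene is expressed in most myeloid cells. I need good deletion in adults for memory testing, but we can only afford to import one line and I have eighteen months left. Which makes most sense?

I'd import Cx3cr1-CreERT2. At 4 kb, incomplete deletion is your biggest risk, and it is the most efficient of the three. Tmem119 and P2ry12 drivers are more selective, but their efficiency falls off with widely spaced loxP sites, which could leave you with an uninterpretable negative memory result.

There are two common versions. I'd take the Jung line, which has less tamoxifen-independent recombination. The Littman line, which also carries EYFP, is very efficient but leakier, so it is better only if maximal deletion matters more than strictly adult onset.

1. Order live mice and keep the driver heterozygous, since it disrupts Cx3cr1. Allow six to nine months for quarantine and two crosses, and expand your floxed stock meanwhile.

2. At about eight weeks, give tamoxifen in corn oil at 75 to 100 mg/kg intraperitoneally daily for five days.

3. Wait four to six weeks before testing. Blood monocytes are replaced from unrecombined progenitors while microglia stay deleted, and acute tamoxifen effects subside.

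4. Pilot three or four mice per group, measuring deletion by genomic qPCR in sorted microglia and blood monocytes. Include uninduced Cre-positive mice to check leak. Aim for at least 80% in microglia, and try a second course if you fall short. Don't rely on a reporter, whose shorter cassette recombines more easily.

5. Plan on roughly 12 to 15 mice per group, using tamoxifen-treated floxed littermates and a treated Cre-only group, because losing one Cx3cr1 copy can itself affect memory. Check locomotion and anxiety first.

The tradeoff is that border-associated macrophages and some long-lived peripheral macrophages also stay deleted, so describe the result accordingly. If your claim must be strictly microglial, choose P2ry12-CreERT2 and accept probable mosaic deletion. Tmem119-CreERT2 also largely spares macrophages, but labels some meningeal fibroblasts and offers no efficiency advantage here.

Before paying, ask neighbouring labs whether they hold the line, as a local transfer could save you two months.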